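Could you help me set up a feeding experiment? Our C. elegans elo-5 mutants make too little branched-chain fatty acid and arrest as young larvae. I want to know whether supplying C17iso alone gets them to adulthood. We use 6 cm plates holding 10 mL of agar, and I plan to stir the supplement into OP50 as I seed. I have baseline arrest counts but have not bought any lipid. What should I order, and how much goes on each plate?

Order high-purity C17iso methyl ester. That choice matters most, because a free fatty acid stirred into bacteria at seeding can fail to rescue at a dose where its methyl ester works. You could end up dismissing the very lipid your worms need. The ester presumably crosses membranes better, although that is unproven. A sodium salt becomes the same species as the acid in buffer, so it may fail too.

1. Dissolve the ester in ethanol at 100 mM, about 28.4 mg/mL. This is a reasonable stock, though not an optimized one. Freeze it under inert gas.
2. Aim for 100 µM, a working dose for this ester, calculated over the agar. Stock volume equals target concentration times agar volume divided by stock concentration, so each plate needs 10 µL. Basing the calculation on a 200 µL lawn would give fifty times too little.
3. Mix the stock into each plate's portion of OP50 immediately before seeding. Give control plates 10 µL of ethanol in the same way.
4. If you want to know whether chemical form matters here, add plates with 100 µM free acid. Direct evidence for the ester's advantage is narrow, and its size may vary between lipids.
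5. Put equal numbers of synchronized eggs on all plates, keeping temperature and cholesterol constant. Include wild-type plates to show when adults should appear.
6. Score the fraction reaching adulthood, compare ester with ethanol, and repeat on separate days. Rescue may be partial.
7. If nothing improves, measure C17iso or its products in washed worms before believing the result. If levels have not risen, titrate the dose.

Successful rescue will show that supplying C17iso is enough to relieve the arrest. The active molecule could still be something the worms make from it.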